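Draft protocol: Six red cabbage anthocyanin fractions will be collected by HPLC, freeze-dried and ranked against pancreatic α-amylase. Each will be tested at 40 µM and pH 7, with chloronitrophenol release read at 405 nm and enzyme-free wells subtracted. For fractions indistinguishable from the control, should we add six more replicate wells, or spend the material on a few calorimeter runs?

Comments: This design assumes that a given amount of product looks the same in every sample. Where something in a sample strengthens the product's signal, every replicate inherits the error, and blanks lacking product miss it. A cabbage fraction that did this could be declared inactive, and extra wells would only tighten the error bars around the wrong rate.

Black carrot anthocyanins can exaggerate apparent chloronitrophenol release enough to conceal inhibition, even as HPLC isolates. Compounds that co-purify may be responsible. Other labs' findings are mixed, and purified blackcurrant anthocyanins show their inhibition readily, so cabbage could go either way. Choose the calorimeter, which can check a null independently of colour.

1. Equilibrate about 1 mM substrate in the cell at 37 °C, with or without 100 µM fraction. Run a commercial reference inhibitor at the same concentration.
2. Inject enzyme once, to about 5 nM, adjusting the amount so that inhibited runs finish.
3. Record power until it returns to baseline, and confirm that total heat resembles the control's.
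4. Calculate rate as starting substrate concentration multiplied by power and divided by total heat. Compare rates at equal remaining substrate.
5. Repeat at 40 µM. If inhibition appears there by heat alone, use the calorimetric ranking.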